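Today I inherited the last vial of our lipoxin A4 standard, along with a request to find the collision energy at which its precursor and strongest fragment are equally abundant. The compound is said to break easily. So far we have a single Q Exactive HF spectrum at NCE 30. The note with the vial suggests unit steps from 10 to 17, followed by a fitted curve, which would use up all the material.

That whole series could land on a plateau. This instrument accepts NCE 10, yet mediator spectra often do not start responding until around 18. A minimum applied energy might be responsible, although that is unproven. Being fragile gives lipoxin no exemption.

My first scans will therefore be repeats at 10, 18 and 20. Should the first two differ beyond scatter, I will fill in below 18. Should all three agree, the edge is higher and I will follow it. If change begins just after 18, I will continue with 22, 24, 27, 32 and 40.

After extracting at 5 ppm and converting to fractions of scan intensity, I will look at which ion leads on the plateau. If it is the fragment, I must report that the equal-abundance energy cannot be resolved. Extending a curve downward would produce an unsupported number.

If the precursor leads, I will fit separate shifted, scaled log-normal curves, omitting settings below the edge. Once the residuals look sound at both ends, I can report their intersection above it.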